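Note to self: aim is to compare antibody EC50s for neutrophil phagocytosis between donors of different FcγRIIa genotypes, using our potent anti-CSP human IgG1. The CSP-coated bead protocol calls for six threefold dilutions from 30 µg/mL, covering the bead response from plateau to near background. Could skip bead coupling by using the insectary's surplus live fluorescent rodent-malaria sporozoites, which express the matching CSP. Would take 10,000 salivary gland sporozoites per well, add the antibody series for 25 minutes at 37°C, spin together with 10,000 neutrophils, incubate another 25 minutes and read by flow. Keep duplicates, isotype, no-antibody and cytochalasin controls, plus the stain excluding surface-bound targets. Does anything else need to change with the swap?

The six dilutions run from 30 down to about 0.12 µg/mL, and that window was chosen for beads. A bead carries chemically coupled CSP in mixed orientations, whereas a sporozoite is a much longer target with a dense native coat. The number of targets per well may differ too. Uptake depends on clustering enough Fc to engage the neutrophil's receptors, so a potent antibody could reach that threshold at a much lower concentration on parasites. If 0.12 µg/mL is still near the plateau, every donor will give a nearly flat curve with no measurable EC50, even though all the controls behave. The size of any shift cannot be inferred from the bead data.

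The top of the curve could change as well. Live sporozoites shed cross-linked CSP, and potent antibodies can immobilize or damage them, sometimes with loss of cytoplasmic fluorescence. High doses could therefore reduce the signal for reasons unrelated to the donor. Cytochalasin and the surface stain would not reveal this, because they address whether a fluorescent target was internalized.

Other differences are better covered. Salivary gland debris might stimulate neutrophils, but the isotype and no-antibody wells contain it too and will show the resulting background. Those wells also capture antibody-independent entry by motile parasites, and the exclusion stain handles sporozoites stuck to the outside. The rodent origin is no obstacle to binding, since the CSP matches. One target per neutrophil may lower the maximum response, but an EC50 can still be fitted if both ends of the curve are visible.

Make the swap, but first run one donor across twelve threefold dilutions from 30 µg/mL, reaching about 0.17 ng/mL, with parallel neutrophil-free wells to count fluorescent parasites. If the original six points span plateau to background, keep them. Otherwise, move or extend the series to bracket the transition, with margin on both sides for genotype differences, and omit any top doses that extinguish parasite fluorescence before committing the donor panel.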